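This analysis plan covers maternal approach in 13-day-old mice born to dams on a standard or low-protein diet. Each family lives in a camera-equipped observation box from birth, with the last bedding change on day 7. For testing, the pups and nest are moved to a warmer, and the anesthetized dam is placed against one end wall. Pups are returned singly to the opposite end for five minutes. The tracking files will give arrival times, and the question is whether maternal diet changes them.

Arrival times reflect attraction to the mother only if pups are willing to move. On wholly clean bedding, most may freeze at this age, which is why a fresh arena needs some soiled home bedding mixed in. Here, pups are tested in their own living quarters on six-day-old bedding, so that cause of freezing is absent and no adjustment is needed.

We will compare diets with a standard time-to-event analysis, using a Cox model with litter as a random effect. Pups that have not arrived will be censored at 300 seconds.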